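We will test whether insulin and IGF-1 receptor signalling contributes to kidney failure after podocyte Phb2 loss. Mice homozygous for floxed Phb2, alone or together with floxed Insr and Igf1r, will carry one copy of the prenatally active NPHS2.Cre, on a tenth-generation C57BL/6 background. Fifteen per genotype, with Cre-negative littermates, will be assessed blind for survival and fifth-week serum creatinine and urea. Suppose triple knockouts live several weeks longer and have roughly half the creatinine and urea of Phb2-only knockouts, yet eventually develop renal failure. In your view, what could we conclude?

Creatinine and urea reflect production as well as filtration, so I would first ask whether the triple knockouts could simply be making less. Reduced insulin and IGF-1 signalling throughout the body can produce small mice with little muscle, but your deletion is confined to podocytes. Halving both markers through wasting or low food intake would also fit poorly with living weeks longer. Better filtration is much the likelier explanation.

Next, suppose receptor loss did nothing protective. You might still see milder disease if Cre, facing six floxed alleles instead of two, left Phb2 intact in many podocytes. However, Cre is an enzyme that is reused, and it is expressed continuously from before birth in these long-lived cells. Four additional alleles should not exhaust it, and the Phb2 target and Cre dosage are identical in both groups. To explain your result, the additional targets would have to spare a substantial fraction of podocytes or postpone deletion by weeks. That is unlikely. Measuring Phb2 recombination in isolated podocytes would be reasonable confirmation, but the interpretation need not wait on it.

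The eventual renal failure needs a little more care, because podocytes normally use these receptors and their loss may cause some injury of its own. That would work against the early benefit, so it cannot explain the rescue, but it could contribute to the late decline.

You could conclude that podocyte insulin and IGF-1 receptor signalling, taken together, contributes to the progression of kidney failure after Phb2 loss, and that removing both receptors delays failure and prolongs survival. The rescue is partial, consistent with Phb2 loss also causing damage independently of them. These groups do not tell you which receptor matters more, which downstream pathway is responsible, or whether Phb2 loss makes the signalling excessive.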